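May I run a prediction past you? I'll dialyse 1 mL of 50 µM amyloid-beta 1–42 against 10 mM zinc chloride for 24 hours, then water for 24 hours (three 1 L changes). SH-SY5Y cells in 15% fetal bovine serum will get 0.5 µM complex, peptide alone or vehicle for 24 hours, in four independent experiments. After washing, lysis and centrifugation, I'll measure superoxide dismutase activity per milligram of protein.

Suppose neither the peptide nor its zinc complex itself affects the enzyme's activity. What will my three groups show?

The prediction depends on whether the preparation delivers enough zinc to affect the cells independently. Three 1 L changes against 1 mL each dilute free zinc up to a thousandfold. Even with incomplete equilibration, little remains, and dosing adds a further hundredfold dilution.

Dialysis, however, was developed for soluble macromolecules and assumes that the protein stays inside while the salt remains diffusible. Amyloid-beta is only 4.5 kDa and aggregates with zinc, so some may escape or stick to the membrane, while aggregates retain metal. Peptide loss would lower the dose without creating a difference under the stated assumption. Retention of roughly one to three zinc ions per peptide would add only 0.5 to 1.5 µM to the medium. Fifteen per cent serum already supplies roughly several micromolar zinc, along with around 50 µM albumin to buffer it. A cellular effect would probably require tens of micromolar or more. Precipitated zinc hydroxide could carry more through, but little should form in mildly acidic, unbuffered zinc chloride.

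Direct interference with the assay is less likely still, because washing removes most extracellular material. Nor should a little extra zinc activate the enzyme in these zinc-sufficient cells, since its role in Cu/Zn superoxide dismutase is mainly structural.

All three groups should therefore show essentially the same superoxide dismutase activity per milligram of protein, with peptide and complex both near 100% of vehicle, within experimental scatter.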